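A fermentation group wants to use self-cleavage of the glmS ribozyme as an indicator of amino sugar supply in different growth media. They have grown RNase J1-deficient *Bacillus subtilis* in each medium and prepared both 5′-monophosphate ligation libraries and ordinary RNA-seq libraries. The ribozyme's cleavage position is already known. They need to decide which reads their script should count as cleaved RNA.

Follow one molecule, numbering from the first nucleotide after the cut. Self-cleavage leaves a hydroxyl at +1. Ligation requires a monophosphate, so counting there gives nearly zero even when cleavage is extensive. In these cells, an unidentified activity then removes +1 and +2, exposing a monophosphate at +3.

It follows that the script should count reads starting at +3, inspect downstream positions for further trimming, and normalize to local RNA abundance. Because the fraction trimmed is unknown, check differences between media with kinase-treated libraries, which should also recover +1.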